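When does a scan stop following the cells it was meant to track? I've been reading about PET of injected cells tagged with radioactive metal. Dying cells shed the metal, which circulates and lodges in bone, inflating the apparent cell numbers there. A durable tag keeps reporting after parting from its owner.

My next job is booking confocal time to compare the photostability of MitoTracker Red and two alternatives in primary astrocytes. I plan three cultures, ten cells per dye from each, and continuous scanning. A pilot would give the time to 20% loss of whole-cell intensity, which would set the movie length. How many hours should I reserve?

That depends on an endpoint with the PET weakness. For injected cells, read mitochondria; for bone, read endoplasmic reticulum, where dye released under illumination can go on shining. If astrocytes behave this way, whole-cell curves will fall late, perhaps after rising, and I could book excess hours only to replicate a wrong ranking.

So I'll run the pilot with a reticulum marker to check. I'll mask mitochondria in every frame, plot their background-corrected retention beside the whole-cell curve, and log off-target signal and swelling separately. Then I'll budget ninety movies, each long enough for the most durable dye to lose 20% within mitochondria.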